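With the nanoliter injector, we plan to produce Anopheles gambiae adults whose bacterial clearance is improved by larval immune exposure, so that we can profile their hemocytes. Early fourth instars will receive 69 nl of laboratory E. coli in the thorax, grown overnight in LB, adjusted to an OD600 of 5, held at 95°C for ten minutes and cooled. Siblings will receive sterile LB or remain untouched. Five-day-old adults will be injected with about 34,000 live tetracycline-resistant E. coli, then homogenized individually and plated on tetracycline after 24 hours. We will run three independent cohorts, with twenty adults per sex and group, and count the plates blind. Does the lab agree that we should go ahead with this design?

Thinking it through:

How much does each larva receive? An OD600 of 5 is roughly four billion cells per milliliter, so 69 nl carries nearly 300,000 bacteria. Could a few survive heating and multiply? E. coli dies within seconds in the low seventies Celsius, so ten minutes at 95°C leaves an enormous margin. Carryover onto the adult plates does not worry me.

Will dead bacteria do the same job as an infection, though? Peptidoglycan survives heating, so I expect an initial immune response. But the effect has to last through the rest of the fourth instar, pupation and five adult days, which is over a week. Dead cells are phagocytosed, their peptidoglycan is degraded by amidases, and nothing replenishes it. Live bacteria keep shedding fragments as they grow and can persist in the hemocoel into adulthood. A modest difference on the day of injection could therefore become a large one by the time of challenge, especially with metamorphosis remodeling the tissues in between. A brief stimulus might leave a lasting change in hemocytes, but the whole plan rests on that possibility. If it fails, there will be no improved adults to profile.

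Could wounding or broth account for any benefit? Both can stimulate immunity, but the LB and untouched siblings will reveal that. Is the sample adequate? Sixty adults per sex and group across three cohorts should resolve about half a standard deviation in log counts if the cohorts behave similarly, and tetracycline should suppress most resident flora. Neither point needs a change.

I would go ahead only after adding a group of larvae injected with live, tetracycline-sensitive E. coli at a dose that lets most reach adulthood. Their sensitivity will keep persisting larval bacteria out of the challenge counts. I am confident in the assay itself, but see a substantial risk that the heated inoculum alone gives little lasting benefit, so hemocyte profiling should follow whichever exposure actually improves clearance.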